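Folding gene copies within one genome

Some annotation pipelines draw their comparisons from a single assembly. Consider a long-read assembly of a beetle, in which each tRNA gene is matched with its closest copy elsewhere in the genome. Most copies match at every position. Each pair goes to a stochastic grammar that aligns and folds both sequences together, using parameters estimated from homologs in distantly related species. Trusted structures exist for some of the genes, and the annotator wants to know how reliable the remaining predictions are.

An exact copy supplies no covariation, so one might expect the accuracy of single-sequence folding. The result can be worse. A grammar trained on diverged homologs can learn that conserved positions tend to pair. In exact copies even the loops are conserved, and the model proposes extra pairs with no net gain in correct ones. Expect the same sensitivity, but a positive predictive value (PPV) lower by up to about ten percentage points.

Assess the pipeline as follows.

1. Train the pairwise grammar and its parent single-sequence grammar on the same structures.

2. Fold each reference gene alone, with itself, and with a diverged homolog. Score only that gene's structure.

3. Report sensitivity (correct pairs/reference pairs) and PPV (correct pairs/predicted pairs) separately. Sensitivity divided by PPV gives predicted pairs per reference pair. If self-comparison raises this ratio while sensitivity stays level, the model is overcalling. If sensitivity falls sharply, inspect the implementation.

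4. From the emission parameters, calculate P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)]. A value above one suggests that identity favors pairing, although transition probabilities also contribute.

5. Replace the closest-copy rule with a search for homologs of about 55–80% identity. This change matters most, since such partners can raise both metrics some twenty points above single-sequence folding. Expect little sensitivity gain above 90% or below 25% identity, and bin known structures by pairwise identity to locate your model's useful range.

6. Where only exact copies exist, fold the gene alone and keep self-comparison as a control.

The evidence for this bias is narrow, and the conservation explanation has not been tested separately, so let steps 2 and 3 establish its size in your model. A penalty for nearly identical copies is an extrapolation. Thermodynamic methods that ignore conservation, and models that adjust to evolutionary distance, need not be affected.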